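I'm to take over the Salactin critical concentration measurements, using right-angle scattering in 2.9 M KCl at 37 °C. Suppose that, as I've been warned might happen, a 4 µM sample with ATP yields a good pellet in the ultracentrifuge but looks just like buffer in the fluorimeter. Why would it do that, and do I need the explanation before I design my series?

The behavior is real: Salactin that sediments with ATP can be undetectable by scattering in PEG-free buffer, though I shouldn't expect that every time. Its cause is unresolved, so I can't write down a reason.

I have firmer ground for the remedy. In about 17% PEG, the protein makes long bundles with ATP and not with ADP, and its scattering threshold lands near the one from pelleting without PEG. Crowding is probably why PEG helps, but that is unproven. PEG might draw together filaments that already exist, or it might drive assembly, and a restored signal won't tell me which.

My design doesn't depend on the answer. I'll make dilutions on both sides of 1 µM, each with 17.6% PEG 8000 and 3 mM MgATP, plus ADP and protein-free controls matched for PEG and salt. After three hours at 37 °C, I'll read at 90° and 315 nm and subtract the blanks. I'll report the onset of the rise as an apparent critical concentration, next to a PEG-free pelleting value.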